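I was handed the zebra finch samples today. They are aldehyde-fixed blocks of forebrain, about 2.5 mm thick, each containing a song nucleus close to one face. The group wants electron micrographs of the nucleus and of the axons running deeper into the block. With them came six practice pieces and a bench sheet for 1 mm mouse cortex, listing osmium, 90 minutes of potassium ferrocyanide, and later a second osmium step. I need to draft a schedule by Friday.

What catches my eye is a separate ferrocyanide bath with a target near the surface. That bath can leach osmium from the outside first, so the nucleus could fade while I wait for the deep axons. Keeping 90 minutes risks a gradient, and scaling by thickness squared ignores the leaching. A really long soak at room temperature could destroy the block.

I can't borrow a cutoff either. Some labs find damage after 12 hours or so, while 17–22 hours at room temperature plus further osmium can suit 2 mm brain. The washout evidence is limited and comes from mice.

If there is a validated protocol that fits, I'll use it unabridged. Failing that, I'll split one osmicated practice piece to check penetration. The other five will get buffered 2.5% ferrocyanide at room temperature for 1.5, 6, 12, 18 or 24 hours, then the same second osmium and finishing steps. Under the electron microscope I'll check edges for pallor or crumbling and cores for weak membranes. The shortest bath that serves both goes on the schedule.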